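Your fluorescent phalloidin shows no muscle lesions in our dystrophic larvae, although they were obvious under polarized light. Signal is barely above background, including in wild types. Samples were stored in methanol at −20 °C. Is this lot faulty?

The methanol storage is much more likely to be responsible than the lot. Phalloidin binds only native F-actin, and methanol disrupts its binding site, which explains why your wild types are dim too. Rehydrating or adding more phalloidin is unlikely to restore it, so this result doesn't contradict the lesions you saw.

For new larvae, fix in 4% methanol-free formaldehyde for 2 hours at room temperature or overnight at 4 °C. Wash, permeabilize in 2% Triton X-100 in PBS for 2 hours, and stain overnight at 4 °C in the dark at the datasheet concentration. Store fixed larvae in PBS at 4 °C, ideally for no more than a week or two.

Your existing samples can still be used with antibodies. Rehydrate through 75%, 50% and 25% methanol into PBST, then stain for myosin heavy chain with A4.1025, or with F59 for slow fibers. Both usually tolerate methanol and will show detached fibers.

To test the lot, stain a few freshly fixed wild types alongside stored ones. Bright striations in only the fresh larvae confirm the methanol effect. If those are also dim, even at the surface, check your filter set and stock storage, then send us the lot number, protocol and images so we can investigate.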